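Faint red cells beside bright ones in a plant root are easily scored as weakly expressing a reporter gene. They may not express it at all. When the fluorescent protein mCherry is directed to an internal compartment, some can remain free and slip through channels into neighbouring cells. Only its pattern within each cell gives it away.

A fluorescent molecule shines wherever it ends up, so brightness alone says little about its source. We ask users to bear this in mind with requests like the following.

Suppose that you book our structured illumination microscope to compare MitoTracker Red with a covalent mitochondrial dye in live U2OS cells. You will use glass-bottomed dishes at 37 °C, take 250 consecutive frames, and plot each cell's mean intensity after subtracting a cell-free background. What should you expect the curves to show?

As in the root, all the light is being credited to one source, although the label has time to travel. Here the sources are mitochondria, which release dye as illumination damages them, and the receiving neighbour is the endoplasmic reticulum (ER). Because the ER lies inside your outline, escaped dye still counts.

Expect MitoTracker Red to look more durable than it is, and perhaps even to brighten at first. The covalent dye could fade faster overall yet last longer in mitochondria.

A botanist can switch reporters, but your dyes are the subject of the test, so change the measurement. Mask the mitochondria with an Otsu threshold recalculated for every frame, checking that it excludes ER. Plot background-subtracted intensity within the mask, relative to frame one, beside the whole-cell curve, and report frames to 20% loss and final retention. Separately, follow the ratio of signal outside to inside the mask, and record when mitochondria swell to 125% of their starting width.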